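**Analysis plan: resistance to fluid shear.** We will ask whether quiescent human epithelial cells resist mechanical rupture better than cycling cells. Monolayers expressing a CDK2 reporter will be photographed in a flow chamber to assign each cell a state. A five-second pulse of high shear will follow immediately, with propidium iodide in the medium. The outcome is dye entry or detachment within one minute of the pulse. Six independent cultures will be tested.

Stressed epithelial cells change state: over the hours following a chemical insult, many cycling cells become quiescent, which undermines starting labels in survival assays lasting days. Here, the outcome is complete within one minute, too soon for a cell to leave the cycle. The initial photograph therefore gives each cell's state during the challenge.

We will calculate the fraction ruptured or detached in each starting group for every culture. The primary analysis will be a paired comparison of quiescent and cycling cells across the six cultures, reported with a 95% confidence interval.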